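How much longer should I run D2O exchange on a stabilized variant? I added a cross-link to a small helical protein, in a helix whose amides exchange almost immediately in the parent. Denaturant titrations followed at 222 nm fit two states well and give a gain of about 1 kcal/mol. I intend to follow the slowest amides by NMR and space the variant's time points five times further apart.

Keep one schedule for both proteins. CD counts every helix, so anchoring a loose one can shift the titration while barely changing core opening. Treat fivefold as a likely ceiling, and plan for a ratio near one. Sample densely from a quarter of the parent's core half-life to three half-lives, aiming for 5% rate precision. Evidence for this pattern is limited, so add a few late points. Under matched EX2 conditions, calculate the global gain as RT ln(k_parent/k_variant) from the most protected amides. Take early spectra to look for larger effects near the link.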